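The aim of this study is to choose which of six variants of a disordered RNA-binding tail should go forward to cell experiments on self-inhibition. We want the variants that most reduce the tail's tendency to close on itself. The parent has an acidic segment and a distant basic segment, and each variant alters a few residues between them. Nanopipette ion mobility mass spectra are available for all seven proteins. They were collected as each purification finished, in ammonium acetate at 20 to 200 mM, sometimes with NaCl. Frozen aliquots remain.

For a chain closed by attraction between opposite charges, the measured compact population depends on the spray solution as well as the sequence. Added electrolyte screens the attraction and yields more extended, higher-charge ions, with little compensation from sodium adducts. Ranking the existing spectra could therefore select variants merely for having been sprayed in more salt.

We will calculate I = ½Σcᵢzᵢ² for each run from all ion concentrations and charges, counting ammonium acetate. Only runs in 20 mM ammonium acetate without NaCl will enter the ranking, because this condition should leave the parent a substantial compact population to lose. Other samples will be exchanged and remeasured, with emitter size and gentle source settings matched throughout.

For each replicate, we will sum the area-normalised cross section distributions of all charge states, weighted by intensity share. Variants will be ranked by loss of compact fraction relative to the parent, using one cutoff.

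Because the salt response has little precedent, we will verify it with the parent and a folded control. Rankings will represent relative shifts at low salt, pending confirmation in cells.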